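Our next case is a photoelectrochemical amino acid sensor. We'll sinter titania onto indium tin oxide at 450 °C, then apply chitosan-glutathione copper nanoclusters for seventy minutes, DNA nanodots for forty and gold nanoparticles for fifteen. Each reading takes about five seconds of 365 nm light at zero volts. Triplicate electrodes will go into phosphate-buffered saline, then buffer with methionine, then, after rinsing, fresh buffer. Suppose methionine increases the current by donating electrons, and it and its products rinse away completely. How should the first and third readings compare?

We expect the first and third readings to be about equal, with a higher reading between them. Methionine supplies electrons to the holes created by illumination, reducing recombination and allowing more current to reach the indium tin oxide. Once we rinse away the methionine and its products, that extra supply is gone, and we have the same electrode in the same buffer as before.

We might wonder whether the electrode really is the same after ultraviolet exposure. Titania absorbs at 365 nm and can oxidise nearby organic material, and copper nanoclusters are themselves susceptible to oxidation. For this to alter our comparison, though, an appreciable fraction of the coating would have to change during the measurements. We have used only about ten seconds of light before the third reading begins, and fifteen by its end. At ordinary readout intensities, we would expect substantial photocatalytic damage to take minutes or longer. DNA and chitosan absorb very little directly at this wavelength, and during the second reading methionine consumes some of the holes that might otherwise attack the layers. Any drift from such brief exposure should be small beside the methionine response.

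We therefore expect each electrode's third reading to return to its first, within ordinary measurement scatter. The enhancement lasts only while methionine is present to donate electrons.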